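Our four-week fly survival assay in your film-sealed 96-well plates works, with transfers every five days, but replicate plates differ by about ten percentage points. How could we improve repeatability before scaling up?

That gap may be mostly sampling noise. With 96 flies per plate and survival near 50%, two identical plates differ by ten points or more about one time in six.

1. Spread every treatment and its controls across at least three or four plates, randomising positions, and analyse death times with plate as a block.
2. Use one sex, reared at controlled density and collected within 24 hours, mixing source bottles before loading.
3. Standardise food batch, volume, surface drying, air holes and anaesthesia time, and rotate shelf positions.
4. Map your existing deaths. Edge losses with shrunken food suggest drying, so hold humidity at 60 to 70%. Losses just before transfers may reflect condensation, so look for droplets and wet flies, and try changing every two to three days. Tolerance varies, so recheck the interval for any new strain.

Before scaling, run six control plates. A standard deviation near five points is what chance alone predicts.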